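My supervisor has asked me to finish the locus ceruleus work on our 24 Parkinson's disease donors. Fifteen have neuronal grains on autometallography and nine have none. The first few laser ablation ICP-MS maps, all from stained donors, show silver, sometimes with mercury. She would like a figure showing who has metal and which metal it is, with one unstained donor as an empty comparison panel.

These two measurements see different things: grains grow only on reactive inorganic deposits, while the laser samples an element however it is bound. So I can't promise an empty panel, however sensitive the stain is. Around half of my nine, perhaps more, could light up, most probably with silver. That expectation has a narrow basis and may not hold in Parkinson's disease, so I need my own count.

I'll have all 24 mapped, matching the side on consecutive sections, and ask a colleague to call the maps against blanks without my staining scores. The figure gets room for four outcomes, including grains with no mapped signal. Its legend will state how many of the nine mapped positive, as a proportion with binomial limits. If my controls worked, those cases suggest an undevelopable form of metal.

I'm also tempted to caption the early images "silver grains". Yet silver can appear where nothing stains, so it might merely accompany mercury deposits. I'll arrange cyanide safety clearance, pretreat neighbouring sections with potassium cyanide and develop them again. Losing the grains would back my caption, and keeping them would implicate mercury or bismuth.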